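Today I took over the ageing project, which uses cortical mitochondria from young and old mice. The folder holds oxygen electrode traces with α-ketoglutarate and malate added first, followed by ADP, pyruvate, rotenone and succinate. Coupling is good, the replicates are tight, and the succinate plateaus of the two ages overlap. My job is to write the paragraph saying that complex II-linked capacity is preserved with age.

The usual reading is that rotenone cancels the earlier substrates, so equal plateaus mean equal capacity. But rotenone does not stop aspartate aminotransferase. With α-ketoglutarate present, that enzyme favours formation of oxaloacetate, which inhibits succinate dehydrogenase. My rates could be low by two fifths or more, and a difference of around a fifth could have disappeared. Clean traces would not warn me.

I need fresh runs with glutamate, which removes oxaloacetate. I will start with 10 mM glutamate and 2 mM malate, add 2 mM ADP and 10 mM pyruvate, then about 1.5 µM rotenone and 10 mM succinate.

The evidence is limited and the mechanism inferred, so each preparation also gets a separate α-ketoglutarate run. Suppression is 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). It may differ with age, which rules out rescaling the old traces by one factor.

For now, I can write only that succinate-supported respiration was similar with α-ketoglutarate, malate and rotenone present, and that inhibition may have masked a difference.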